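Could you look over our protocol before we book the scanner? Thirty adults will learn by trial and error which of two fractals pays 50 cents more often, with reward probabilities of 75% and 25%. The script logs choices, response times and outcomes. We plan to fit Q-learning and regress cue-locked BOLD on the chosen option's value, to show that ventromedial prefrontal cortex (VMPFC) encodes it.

Add a confidence rating first. Confidence rises with chosen value and also correlates with VMPFC activity, so your regression could credit value with a signal you never measured. After every choice, before feedback, ask how likely it is that the better fractal was picked, from 50% to 100%.

Z-score ratings and chosen values within participant and run so their coefficients are comparable. Enter both as cue modulators in one general linear model, with serial orthogonalisation off. In an independent VMPFC mask, test each against zero and against the other. Claim value coding beyond confidence only if value survives.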